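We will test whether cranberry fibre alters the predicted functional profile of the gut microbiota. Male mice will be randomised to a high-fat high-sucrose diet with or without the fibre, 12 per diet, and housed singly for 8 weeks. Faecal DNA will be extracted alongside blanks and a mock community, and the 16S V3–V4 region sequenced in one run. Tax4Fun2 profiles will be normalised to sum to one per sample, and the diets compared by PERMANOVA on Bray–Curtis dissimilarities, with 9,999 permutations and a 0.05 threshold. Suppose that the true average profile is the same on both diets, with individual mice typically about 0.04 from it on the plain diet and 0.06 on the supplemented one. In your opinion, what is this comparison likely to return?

The comparison will most likely return a non-significant result, with diet accounting for roughly 4% of the variation, which is what chance gives for two groups and 24 mice.

The unequal spread deserves a thought, because PERMANOVA can respond to dispersion as well as to a shift in the average profile. That becomes serious mainly when group sizes differ and the smaller group is the more variable one. Here there are 12 mice on each diet, and the spread differs only 1.5-fold. With equal numbers, the extra scatter contributes in the same proportion to the between-group and within-group terms, so pseudo-F should stay around 1. The false-positive rate should therefore remain close to the nominal 5%, perhaps a point or so higher.

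Randomisation and single housing make the mice independent units, so free permutation is appropriate, and one sequencing run avoids differences between runs. The analysis can go ahead as planned, and the expected finding is no detectable difference in average predicted functional profile between the diets.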